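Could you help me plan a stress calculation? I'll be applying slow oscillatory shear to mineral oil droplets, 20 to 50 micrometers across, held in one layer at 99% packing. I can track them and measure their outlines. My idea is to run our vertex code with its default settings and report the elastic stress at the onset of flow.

A default run would give you stress at the wrong yield elongation. Droplets apparently exchange neighbors before their junctions touch, though the evidence is indirect or unquantified.

Measure the elongation at which shape change absorbs half the shear. Match it by fitting α in the exchange cutoff ℓ = α√((1−φ)/ρ), where φ is packing fraction and ρ is droplets per area. Expect about double the classical 2, but simulations at your packing start failing at α = 3. Stay below that, disclose any leftover mismatch, and call α a calibration unless faster imaging confirms early collapse.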